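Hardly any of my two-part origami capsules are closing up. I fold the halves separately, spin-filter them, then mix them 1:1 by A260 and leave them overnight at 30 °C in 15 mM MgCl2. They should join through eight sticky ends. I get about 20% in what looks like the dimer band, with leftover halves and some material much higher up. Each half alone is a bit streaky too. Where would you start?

Start with the halves, since streaking suggests they're already misfolded or sticking to themselves. Run each before and after filtering, with a version folded without sticky ends.

If filtering causes the streak, switch to PEG precipitation or gel extraction. If omitting the sticky ends cures it, check them for self-complementarity. If everything streaks, screen folding at 12 to 20 mM MgCl2 and add poly-T overhangs to exposed helix ends. If you use a long ramp, also ice tubes partway down and compare them on a gel, since halves kept warm after folding may aggregate.

Then match the halves by gel band intensity, because leftover staples inflate A260, and free sticky-end staples can cap the partner. Join at about 5 nM each to discourage chains, comparing 30, 37 and 42 °C overnight at 15 and 20 mM MgCl2.

If clean halves still fail, check sticky-end alignment and length. Confirm by TEM that the dimers are actually closed.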